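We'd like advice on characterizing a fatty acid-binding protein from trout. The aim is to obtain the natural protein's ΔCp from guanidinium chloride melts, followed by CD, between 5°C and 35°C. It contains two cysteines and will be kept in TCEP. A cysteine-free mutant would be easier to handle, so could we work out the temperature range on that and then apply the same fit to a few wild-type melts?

Establish the range on the wild-type trout protein itself, with repeated melts at 5°C and 10°C and a series at 15, 20, 25, 30 and 35°C in identical buffer.

My reason comes from E. coli RNase H1. In guanidinium CD melts at pH 5.5 with 1 mM TCEP, its apparent ΔG stops dropping below 15°C, and including those values reduces the fitted ΔCp. Removing one cysteine, C63, eliminates the plateau. Whether your protein does anything similar is unknown, and a mutant pilot could miss it.

Fit your five warmer two-state free energies to the Gibbs-Helmholtz equation, calculate prediction intervals at the two cold temperatures, and see where the replicates land. A mismatch flags a deviation but leaves its origin open. Agreement is less informative if the intervals are broad or the warm data are similarly skewed, so add intermediate temperatures if the curve is poorly defined.

If the cold values track a tight prediction, use the entire series. If they consistently sit above it, fit the warmer range and publish both ΔCp estimates.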